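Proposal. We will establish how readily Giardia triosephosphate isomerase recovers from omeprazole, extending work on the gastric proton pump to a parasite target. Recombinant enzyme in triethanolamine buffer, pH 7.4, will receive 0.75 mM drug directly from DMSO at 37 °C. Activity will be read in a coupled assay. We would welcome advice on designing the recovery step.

Review. You are carrying a drug into a new setting while leaving behind the environment that activates it. Reversibility belongs to the bond formed, and a different route of reaction can give a different bond. The pump meets acid-activated drug and forms a disulfide. Your enzyme won't have that history, so the gastric precedent could greatly overstate recovery.

In fact, under your conditions the cysteine adducts resist dithiothreitol (DTT), probably because sulfur is joined to benzimidazole carbon 2. Expect DTT to end the inactivation while restoring neither activity nor free thiols.

Design the step to tell stopping from reversing. Give separate aliquots 5 mM DTT at roughly 75%, 50% and 20% activity, keep one reaction DTT-free, and count only a rise as recovery. Measure thiols on desalted samples before and after 15 minutes of reduction, and include an acid-activated drug arm at the same final pH.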